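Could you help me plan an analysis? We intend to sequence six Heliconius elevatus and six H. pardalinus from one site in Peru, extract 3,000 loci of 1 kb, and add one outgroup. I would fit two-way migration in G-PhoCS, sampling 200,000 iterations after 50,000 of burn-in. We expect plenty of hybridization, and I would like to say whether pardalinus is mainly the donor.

The usual approach is to read the donor from one posterior, but another seed can give you another answer. For these species, replicate runs conflict over both amount and direction once Nm, the effective number of migrants per generation, passes roughly 1. Clean simulated data do the same, so stricter genotype filtering won't remove the problem.

Run your dataset three times with different seeds. Within each run, calculate flow into elevatus as the mutation-scaled migration rate from pardalinus, multiplied by the θ of elevatus and divided by 4. For the reverse flow, use the reverse rate and the θ of pardalinus. Lay all six values side by side.

If they are below about 1 and consistent, publish directions and credible intervals. If they are higher, naming a donor takes both agreement among runs and simulations matched to your data and settings. Those must recover one-way migration and show no false asymmetry under equal migration.

Failing that, write that gene flow is high (Nm > 1), corroborate it with FST or f4 tests, and leave the donor and the precise amount unresolved.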